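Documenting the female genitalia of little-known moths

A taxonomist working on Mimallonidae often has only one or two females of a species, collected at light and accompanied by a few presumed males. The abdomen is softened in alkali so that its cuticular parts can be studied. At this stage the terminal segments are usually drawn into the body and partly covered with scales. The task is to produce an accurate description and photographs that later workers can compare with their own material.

Most people would brush the abdomen clean, extend it and only then reach for the camera. That sequence can erase evidence. Some females have pouches flanking the papillae anales that hold loose setae, apparently transferred by the male. The setae resemble debris, and the act of extension can eject the bulk of them, leaving a once full pouch almost empty. The essential record is therefore made while the terminalia remain retracted.

1. Begin with a male, where one exists. Search the bases of the valves, the membranous pockets and the storage fluid for stout, detached setae, and photograph them with minimal disturbance.
2. Place the macerated female gently in fresh water or dilute ethanol. Never share dishes or instruments between the sexes.
3. Photograph the submerged, retracted terminalia from both the ventral and dorsal sides before they are brushed, pressed or flushed. Use focus stacking, aim for publishable quality and remove only those scales that hide the subject.
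4. Record the location and filling of each pouch, making clear whether sides refer to the moth or the picture.
5. Under the microscope, brush the soft segments slowly rearward to reveal the pouches and their relation to the apophyses posteriores. Save discharged material from each side in its own labeled microvial.
6. Photograph the same aspects again, and compare the pairs for losses.
7. Clean, stain lightly and make the final images, leaving sacs on the apophyses intact. Keep the preparation and its saved contents in glycerol, and illustrate both states if they differ.

Compare the dimensions and shape of recovered setae with those of each sex, and look for sockets indicating local growth. Describe walls and contents separately, since uneven filling can mimic asymmetry. Resemblance to male setae suggests transfer, but leaves function, mating frequency and conspecificity unsettled. An empty pouch is no proof that mating never occurred.

The procedure is precautionary, being founded on one female. Where inspection and slow extension disclose no pouches or trapped material, routine preparation can resume.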